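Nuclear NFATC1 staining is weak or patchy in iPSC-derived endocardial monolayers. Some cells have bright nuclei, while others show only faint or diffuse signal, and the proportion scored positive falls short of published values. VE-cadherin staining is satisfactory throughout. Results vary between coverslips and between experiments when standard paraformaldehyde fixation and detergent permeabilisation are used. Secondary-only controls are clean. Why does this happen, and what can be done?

The likeliest cause is real variation in signalling. NFATC1 enters the nucleus when calcium activates calcineurin and can leave within minutes, so endocardial cells need not all have bright nuclei. Standardise confluence and time since feeding, and fix immediately in 4% paraformaldehyde for 10–15 minutes, skipping calcium-free PBS washes.

The quickest test is to stain three sister coverslips together: untreated, given 1 µM ionomycin for 30 minutes, and given 1 µM cyclosporin A for an hour before and during ionomycin. Widespread nuclear staining that cyclosporin prevents shows that the protein is present and the stain works.

If signal stays weak, suspect detection next, since good VE-cadherin staining does not demonstrate nuclear access. Use fresh fixative, permeabilise with 0.3% Triton X-100 for 10–15 minutes, and titrate the primary overnight at 4°C. Fall back on cold methanol after fixation or another validated antibody.

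If some cells respond strongly while others remain blank, the culture probably includes vascular endothelium, which also expresses VE-cadherin. Co-stain for GATA4 and check NFATC1, NPR3 (chamber endocardium, not valve) and GATA5 by qPCR across batches, then revisit the differentiation if these are low. You can also try sorting live CD144+ LEPR+ CLDN5− cells, since LEPR favours endocardium and CLDN5 marks vascular cells. This gate isn't widely validated, so confirm enrichment by qPCR.

Score nuclear-to-cytoplasmic ratios using a DAPI mask and fixed imaging settings. Also check whether the published percentages came from stimulated cells, a reporter or total NFATC1, all of which can give higher figures.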